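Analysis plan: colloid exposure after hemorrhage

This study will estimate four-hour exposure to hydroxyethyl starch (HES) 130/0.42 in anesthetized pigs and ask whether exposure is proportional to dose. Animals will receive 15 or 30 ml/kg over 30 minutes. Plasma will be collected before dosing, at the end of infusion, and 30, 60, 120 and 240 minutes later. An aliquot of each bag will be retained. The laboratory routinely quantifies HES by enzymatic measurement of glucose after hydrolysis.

All exposure estimates will use o-toluidine concentrations, including the peak. The routine assay detects only unsubstituted glucose, so calibration against the bag assumes an unchanged degree of substitution (DS). DS rises in circulation, probably because lightly substituted material is removed first, and most of the rise is complete when infusion ends. We expect o-toluidine, which also detects substituted glucose, to read about 15–30% higher from the first post-infusion sample onward. Enzymatic values would understate the whole curve.

1. Plasma and infusate standards will undergo identical hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization. Each hydrolysate will be measured by both assays.

2. The infusate's unsubstituted fraction will be measured and compared with 1 − DS₀, where DS₀ is its starting substitution. The label predicts 0.58.

3. Assay agreement will be checked in ice-cold blank plasma spiked with infusate and processed immediately. The end-of-infusion sample will never serve as an agreement control or be used to rescale either assay, because that would erase most of the real difference.

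4. Each sample's DS will be calculated as 1 − U/T, using unsubstituted glucose U and total glucose T before conversion to HES. The corresponding ratio of o-toluidine to enzymatic concentration is (1 − DS₀)/(1 − DS).

5. Within each dose, the change from infusate to first sample will be tested separately from subsequent drift. Stable DS after infusion will not be taken to mean that the polymer is unchanged. Draws during infusion will be added if the onset is needed.

6. Post-infusion areas under the o-toluidine curves will be calculated by the trapezoidal rule, divided by dose, and compared between groups.

Agreement in spikes with disagreement after infusion will support a change in the polymer. Calculated DS cannot independently confirm this, since it comes from the same assays. The expected gap has a narrow evidence base and will not be used as a correction factor.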